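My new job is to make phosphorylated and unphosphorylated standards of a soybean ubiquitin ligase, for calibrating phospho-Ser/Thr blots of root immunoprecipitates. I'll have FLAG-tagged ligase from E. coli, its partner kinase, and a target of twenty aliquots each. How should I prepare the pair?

The zero standard comes out of a living cell, and whatever a cell provides unasked ends up in the blank. Wheat unable to store surplus zinc is sterile even in "no added zinc" pots, because compost contains plenty.

My compost would be the bacterium, with its Ser/Thr kinases. A high zero would narrow the calibration and make lightly phosphorylated root samples look unmodified.

Ligase from E. coli can apparently carry enough phosphate to activate it, without having a kinase domain. I'll check mine by titrating lambda phosphatase (1 mM MnCl₂, two hours, 30°C) until the signal bottoms out. After repurifying, I'll give half an hour-long kinase reaction with 0.2 mM ATP. Before aliquoting, I'll blot both halves beside as-purified and mock-treated protein, normalizing to FLAG.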